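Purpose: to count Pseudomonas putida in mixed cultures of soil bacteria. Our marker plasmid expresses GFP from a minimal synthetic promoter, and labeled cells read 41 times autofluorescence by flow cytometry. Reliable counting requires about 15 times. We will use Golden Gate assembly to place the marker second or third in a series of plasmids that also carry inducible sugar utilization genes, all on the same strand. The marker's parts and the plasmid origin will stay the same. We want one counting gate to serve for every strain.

A shared gate requires similar brightness, which identical parts do not guarantee. Each position puts a different four-base scar just upstream of the promoter, where RNA polymerase makes contact. In E. coli, this alone can shift expression tenfold or more. The size of the effect and the remedy below are established only for a few promoters on E. coli plasmids, so all our tests will be done in P. putida.

Expected brightness after an f-fold drop is 1 + (B - 1)/f. With B = 41 and a provisional f of 10, we get 5 times autofluorescence, which is too dim. We will keep the original junction wherever the design permits. Elsewhere we will proceed as follows, without relying on a designed "neutral" spacer, whose effect would be just as uncertain.

1. We will measure the marker behind each planned junction, with the current strain as the target. If all are adequate, no screen is needed. Otherwise, the worst context will be the library template.
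2. We will insert 36 random bases between scar and promoter by inverse PCR. Both primers will be 5'-phosphorylated and extended by 18 degenerate bases. DpnI digestion and blunt ligation will follow.
3. We will measure about two 96-well plates of P. putida clones and compare their geometric means with the reference. If the inducible promoters also need spacers, we will screen them with a reporter, induced and uninduced, with their regulator present.
4. We will choose the closest matches to the target, then retest and sequence them. If none match, we will change the promoter or ribosome binding site.
5. Each spacer will travel with its promoter as one part. Repeated promoters will receive different spacers to limit recombination.
6. We will swap the upstream junction or reorder the units, and confirm that brightness and induction ratios stay near target.

Because polymerase can contact DNA beyond the spacer, we will measure every final strain before fixing the gate or scheduling mixed cultures.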